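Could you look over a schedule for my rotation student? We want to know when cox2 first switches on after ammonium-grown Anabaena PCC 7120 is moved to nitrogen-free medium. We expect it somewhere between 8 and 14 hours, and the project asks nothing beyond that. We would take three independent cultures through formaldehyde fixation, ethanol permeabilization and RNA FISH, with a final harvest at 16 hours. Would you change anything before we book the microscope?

Your endpoint suits your question. Longer runs matter when people follow cox2 into mature heterocysts: after ethanol treatment, the signal persists to about 20 hours, vanishes at 24 and reappears at 48. They need to continue past the blank and test probe access before claiming a shutdown. You want only the onset, which comes well ahead of that interval, so an ordinary induction series will do.

1. Take a starting sample from each culture, wash out the ammonium thoroughly and start the clock. This gives you an uninduced baseline.

2. Harvest at 4 hours, then every two hours from 6 to 16. The spacing sets how closely you can bracket the onset, so use hourly samples if you need finer resolution.

3. Fix each harvest promptly in formaldehyde. Hold it in 70% ethanol for an hour at room temperature, for 3–5 hours at 4°C, and for a further hour at room temperature. Keep the durations the same throughout the series.

4. Hybridize with the cox2 probes, and carry an unprobed portion alongside to measure autofluorescence. Use constant imaging settings, and set your threshold for a positive cell from the unprobed and starting samples.

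5. Pick out candidate proheterocysts by their weaker chlorophyll fluorescence before viewing the FISH channel. Record any labeled cells that have not yet lost pigment as well.

6. For each culture, find the first harvest with cells clearly above threshold and check that the next harvest agrees. Report the onset of detectable transcript as lying between the last negative harvest and the first positive one.

A second day of sampling would not move that interval. Book the microscope for the series you proposed and finish at 16 hours.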